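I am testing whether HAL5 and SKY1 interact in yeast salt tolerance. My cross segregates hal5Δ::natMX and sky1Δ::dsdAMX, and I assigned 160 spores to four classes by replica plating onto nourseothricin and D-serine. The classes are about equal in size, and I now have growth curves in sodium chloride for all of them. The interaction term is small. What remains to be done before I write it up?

Confirm SKY1 by colony PCR in all 160 phenotyped stocks, whether they grew on D-serine or not. That plate can misclassify far more strains than antibiotic plates do, and opposite mistakes leave class sizes looking normal. Randomly miscalling a tenth would shrink your interaction by about a fifth. Use a flanking primer with cassette and native-gene primers that give distinct band sizes, alongside both parents and a water control. Retest conflicts from single colonies, leave unresolved genotypes missing, and refit. Typical error rates are poorly known, so report yours.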